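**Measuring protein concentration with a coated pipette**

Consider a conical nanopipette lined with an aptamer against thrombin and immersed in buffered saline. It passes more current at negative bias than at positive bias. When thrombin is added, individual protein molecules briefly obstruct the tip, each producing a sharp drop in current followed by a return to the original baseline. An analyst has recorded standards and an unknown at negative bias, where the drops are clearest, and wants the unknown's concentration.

The choice of voltage depends on what generates the signal. When a small molecule makes an aptamer layer swell or contract, the accompanying changes in charge density and ion permeability can cancel on a rectifying pore's high-current branch. Such sensors are read on the low-current branch. Here, however, the signal consists of individual proteins physically blocking the opening. That cancellation argument does not apply, and the analyst should retain the polarity that resolves events best.

First, set a detection threshold from the blank, for example five standard deviations of baseline noise. Apply the same threshold and filter to every recording. Count the events, N, and divide by the total time for which the pore was open to obtain the capture rate. Subtract the blank rate, plot the result against standard concentration, and interpolate the unknown within the linear range.

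For independent events, the relative counting uncertainty is about 1/√N. Voltage, buffer and pipette must remain the same throughout, and samples that produce overlapping events should be diluted.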